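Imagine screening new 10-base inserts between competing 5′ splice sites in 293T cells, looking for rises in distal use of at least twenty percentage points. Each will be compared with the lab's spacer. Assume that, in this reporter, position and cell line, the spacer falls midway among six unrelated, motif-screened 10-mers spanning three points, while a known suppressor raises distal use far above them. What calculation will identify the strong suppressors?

Each transfection yields two products, giving distal use D = distal / (distal + proximal). Let C be the spacer's mean and M the center of unrelated control inserts. A candidate's measured effect separates into two terms:

D − C = (D − M) + (M − C).

The first is the effect of interest. The second comes from the choice of spacer. That term can matter, since supposedly neutral inserts disagree in 293T minigenes and even a published one can suppress the proximal site. With an unchecked spacer, it could hide a suppressor, and a control panel would be the default.

Here the spacer sits midway among six unrelated inserts under the same conditions, so M − C is approximately zero. Their three-point range is also much smaller than the twenty-point effects sought. Choosing any other member as the baseline would barely move the answer, and the known suppressor shows that the reporter responds.

It follows that D − C is adequate. Transfect candidates and spacer together in triplicate, compare them by t test at p < 0.01, and call the significant rises of twenty points or more using that one spacer.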